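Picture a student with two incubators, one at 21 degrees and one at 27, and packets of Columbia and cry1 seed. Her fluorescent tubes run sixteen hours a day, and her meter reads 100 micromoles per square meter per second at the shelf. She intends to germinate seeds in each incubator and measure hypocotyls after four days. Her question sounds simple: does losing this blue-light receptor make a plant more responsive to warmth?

She will probably answer yes, because in those young, brightly lit seedlings, CRY1 hides most of the wild-type response. Now dim her shelf to 10. Warmth more than doubles wild-type length, and the mutant has the smaller percent response. Or leave it at 100, give everybody four cool days, and warm half for four more. Wild type more than triples, and again the mutant trails. Her answer has reversed, and we don't yet know why.

Nights matter as well. Give wild type eight-hour days, and it can respond strongly from germination even at 150.

So pick your light level, your schedule and your day length together. With her long days, she should use 10 for immediate warming, or 100 with the cool start. She then measures at least thirty seedlings per group, in three biological replicates, subtracts the cool mean from the warm, divides by the cool, and multiplies by a hundred. She shows raw lengths too, since tall controls depress percentages.

The evidence for this reversal is narrow, so she should first check both genotypes at several intensities herself.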